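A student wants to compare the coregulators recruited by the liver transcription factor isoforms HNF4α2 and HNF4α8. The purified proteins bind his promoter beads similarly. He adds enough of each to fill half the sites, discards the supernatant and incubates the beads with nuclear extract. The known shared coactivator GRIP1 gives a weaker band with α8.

1. Only one input was tested. Why does that matter?

Recovery can fall as factor increases, and similar DNA binders can peak several-fold apart. Thus α8 could be either weak or overloaded.

2. Don't spare sites and supernatant removal exclude overloading?

No, it can happen despite both. Its frequency is unknown, so he must check.

3. How should he set inputs?

He should run twofold series above and below his dose through the otherwise unchanged assay, subtract factor-free background, and compare isoforms at the lowest input giving each near-maximal GRIP1 recovery.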